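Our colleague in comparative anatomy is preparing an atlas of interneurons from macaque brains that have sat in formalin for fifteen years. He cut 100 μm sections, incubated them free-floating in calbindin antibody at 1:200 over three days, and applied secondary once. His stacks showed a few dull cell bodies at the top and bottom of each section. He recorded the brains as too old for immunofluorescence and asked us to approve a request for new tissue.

We recommend restaining with three successive 72-hour rounds of primary before requesting anything. Each round should use a fresh 1:200 preparation, with shaking at 4 °C. After washing, he should apply two fresh batches of secondary, each for two hours at room temperature. The sections should first spend 18–24 hours in buffered saline under ultraviolet light, ahead of permeabilization and blocking, because tissue autofluorescence can drown out weak cells.

His verdict goes beyond his images. Cells at both surfaces suggest that calbindin remains detectable and that the interior received too little antibody. In human brain stored for years, this pattern often yields to repeated fresh primary without retrieval or clearing.

Applying that to macaque is an extrapolation from mainly qualitative human evidence. He should therefore stop neighboring sections after one, two and three rounds, include a control without primary, and compare background-subtracted depth profiles at matched settings. The atlas can use the quickest schedule that reveals properly shaped neurons evenly throughout. If none does, a different calbindin antibody comes next.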